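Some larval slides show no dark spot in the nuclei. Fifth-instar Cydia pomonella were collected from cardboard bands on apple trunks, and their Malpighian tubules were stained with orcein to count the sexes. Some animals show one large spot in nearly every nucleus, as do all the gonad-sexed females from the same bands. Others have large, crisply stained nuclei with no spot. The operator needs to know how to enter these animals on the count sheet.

Most people would first enter them as males, and here that is correct. The spot is the female's W chromatin body. Its absence misleads when females lose the visible body at high ploidy, as can happen in fifth-instar Lobesia botrana. These larvae are Cydia pomonella, in which it stays large and single even in big nuclei, and the known females bear that out. Look through many nuclei per animal, enter those with a consistent spot as female and those without as male, and total the sheet as usual.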